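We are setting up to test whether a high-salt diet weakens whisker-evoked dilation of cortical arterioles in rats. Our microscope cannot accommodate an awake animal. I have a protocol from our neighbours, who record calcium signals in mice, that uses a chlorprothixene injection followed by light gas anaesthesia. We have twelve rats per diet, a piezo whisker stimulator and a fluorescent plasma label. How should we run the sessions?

Drop the chlorprothixene, even as premedication. In mouse auditory cortex it can nearly abolish arteriolar dilation while wide-field calcium looks normal. If your controls barely dilate, any diet effect could vanish.

1. Induce briefly, then pilot about 1% isoflurane alone, confirming adequate anaesthesia. In mice this delays dilation but preserves or enlarges it, whereas blunting is reported above roughly 1.5%.
2. Let resting diameter settle, locate the responsive barrel cortex, and identify arterioles of matching size and depth.
3. Choose the peak window and trial spacing from anaesthetised pilot traces, since awake timings may miss the peak.
4. Use identical settings for both diets. From averaged trials, calculate 100 × (peak diameter − baseline diameter) / baseline diameter. Report baseline diameter, onset and peak time too.

Results are mixed across labs, and mouse guidance may not transfer to rats. Before committing the cohort, verify that control dilation clearly exceeds fluctuations without stimulation. Wide resting vessels that respond weakly suggest too much isoflurane. Your conclusions will apply to anaesthetised animals.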